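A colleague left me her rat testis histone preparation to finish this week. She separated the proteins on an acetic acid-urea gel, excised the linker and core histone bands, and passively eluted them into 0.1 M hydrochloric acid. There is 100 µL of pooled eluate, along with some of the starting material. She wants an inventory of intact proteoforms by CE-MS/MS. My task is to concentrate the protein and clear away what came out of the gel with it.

Gel-eluted histones make me pause before reaching for acetone. When they come out in basic buffer containing SDS, acetone precipitation can leave H1 undetectable and generate peaks spaced by 98 Da, probably because base turns some acetone into reactive condensation products. Working cold or fast is no guarantee against that, and such eluates call for about 25% trichloroacetic acid, with acetone used only as a wash.

What is actually in this tube, though? The gel contained no SDS, and the eluent is hydrochloric acid. There is no base to promote that chemistry, and acetone is a long-established way to recover histones from dilute acid. I have no reason to change the routine.

I will add 1 mL of cold acetone, hold the mixture overnight at −20 °C, and collect the precipitate in a refrigerated centrifuge. After washing with more acetone, I will let the solvent evaporate completely before adding sample buffer. Then I will run my normal recovery gel beside her starting material and send the rest to the instrument.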